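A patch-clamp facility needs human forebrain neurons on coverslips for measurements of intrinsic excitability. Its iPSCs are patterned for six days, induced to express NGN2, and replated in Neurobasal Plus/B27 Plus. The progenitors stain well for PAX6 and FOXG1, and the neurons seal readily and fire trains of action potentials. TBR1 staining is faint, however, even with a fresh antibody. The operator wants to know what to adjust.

The likely cause is the replating medium. Plus shifts newly induced neurons toward a posterior fate despite successful patterning, and they remain excitable. Plate the next batch in standard Neurobasal with retinoid-free B27, and wait one week before changing to Plus, when it has little effect on identity. Continue to complete patterning before adding doxycycline. Experience covers only a few lines, so confirm the fix on parallel coverslips receiving Plus from the start, after a week or never. Delaying should give stronger TBR1 and lower HOXA1 than immediate exposure.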